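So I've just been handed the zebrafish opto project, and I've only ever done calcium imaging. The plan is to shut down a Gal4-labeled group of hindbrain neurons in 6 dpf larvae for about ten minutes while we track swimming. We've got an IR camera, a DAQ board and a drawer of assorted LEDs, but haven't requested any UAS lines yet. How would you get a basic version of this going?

I'd request UAS:GtACR1 now, since it silences well under modest green light. Cross it to your Gal4 line and use opsin-negative siblings as controls, because light itself changes swimming.

Illuminate a shallow dish evenly with a heatsinked 520 to 530 nm LED, using a DAQ-controlled constant-current driver. Backlight at 850 nm, put an IR-pass filter on the camera, and record at about 100 fps.

After twenty minutes of acclimation, record ten minutes each of baseline, light and recovery. Pilot roughly 0.01 to 0.3 mW/mm², measured at the dish, and use the lowest effective level, keeping warming below 1°C.

Check for expression outside the hindbrain, and confirm that silencing lasts, ideally electrophysiologically. If it fades, use 30-second epochs or ablate the cells.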